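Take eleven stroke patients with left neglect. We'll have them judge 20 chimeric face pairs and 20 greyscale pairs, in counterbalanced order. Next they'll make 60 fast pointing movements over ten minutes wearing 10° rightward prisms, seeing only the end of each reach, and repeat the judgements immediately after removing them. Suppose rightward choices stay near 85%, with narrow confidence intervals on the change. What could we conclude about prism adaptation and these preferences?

An unchanged preference is informative only if the prisms produced adaptation, and no pointing after-effect is measured here. However, 60 rapid reaches with a 10° shift and terminal feedback constitute a standard, effective exposure. Patients with neglect generally adapt well, often with after-effects at least as large as those of healthy people. An individual might fail, particularly with cerebellar damage, but explaining a tightly estimated group null would require failure in most of the eleven. That is unlikely.

Adaptation could also fade during testing. Yet the judgements begin immediately, take only minutes and involve little of the visually guided reaching that drives readaptation. Counterbalancing also ensures that neither task always comes last, so decay is unlikely to hide a substantial effect.

The reasonable conclusion is that a single standard session of rightward prism adaptation produces little or no immediate change in these rightward preferences, with the confidence intervals bounding any benefit. Because this holds for both faces and greyscales, the resistance is not peculiar to faces. It does not follow that prisms fail to improve other neglect measures, such as cancellation, or that repeated sessions would be ineffective. Brief pointing without visual feedback, before and after exposure, would directly document the adaptation.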